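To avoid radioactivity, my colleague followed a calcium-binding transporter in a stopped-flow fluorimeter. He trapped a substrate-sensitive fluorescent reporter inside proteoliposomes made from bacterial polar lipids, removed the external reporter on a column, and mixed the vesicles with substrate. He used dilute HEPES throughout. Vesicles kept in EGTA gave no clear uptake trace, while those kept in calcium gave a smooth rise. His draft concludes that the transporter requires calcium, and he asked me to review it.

The conclusion is premature. An optical readout depends on a sound vesicle just as a filter assay does. His EGTA sample leaves negatively charged lipids with little salt and no divalent counter-charge, which can eliminate uptake regardless of the protein's regulation. Calcium may simply be preserving the membrane.

He should remake the vesicles with magnesium present and hold free Mg²⁺ near 1.5 mM on the column and in both syringes for every run. With 5 mM EGTA, that takes approximately 3 mM MgCl₂ without calcium, or 1.5 mM alongside 6 mM CaCl₂. He should match the pH afterwards and verify that neither metal alters the reporter's response.

The key additional trace comes from the transporter with its sensor deleted. Comparable stimulation there would place the effect outside the sensor. A regulatory claim needs a wild-type response in magnesium, with none from either the deletion or a folded binding-site mutant.

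Destabilisation is the likely explanation for this artefact but is unproven. His instrument could test it by following the escape of a trapped dye.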